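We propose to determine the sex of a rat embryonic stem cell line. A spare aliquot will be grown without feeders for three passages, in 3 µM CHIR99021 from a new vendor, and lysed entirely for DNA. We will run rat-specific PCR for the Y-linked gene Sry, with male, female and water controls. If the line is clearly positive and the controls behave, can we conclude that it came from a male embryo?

An untried source is being used here, and nominally equal products can act differently. Preparations of the protein alpha-1-antitrypsin, for example, differ in their anti-inflammatory effects on blood cells, probably through a thiol altered by purification. A new CHIR99021 can silently double aneuploidy in rat stem cells over three passages, which may well happen here.

To mislead you, however, that would have to change the readout or affect cells you keep. Gaining or losing chromosomes cannot give a female cell Sry, and the whole exposed culture is lysed.

The conclusion would therefore be sound. Grow the aliquot as proposed, run the PCR with its three controls, and on a clear positive, record the line as male in origin.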